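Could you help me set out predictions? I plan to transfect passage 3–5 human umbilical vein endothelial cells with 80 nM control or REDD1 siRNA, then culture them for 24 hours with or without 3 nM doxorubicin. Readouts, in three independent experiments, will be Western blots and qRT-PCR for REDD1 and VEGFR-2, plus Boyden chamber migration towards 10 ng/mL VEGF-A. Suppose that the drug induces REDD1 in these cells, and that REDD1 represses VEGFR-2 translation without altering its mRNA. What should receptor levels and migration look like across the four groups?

REDD1 restrains mTORC1, and VEGFR-2 turns over within hours, so reduced translation should lower the receptor pool within a day. The question is whether anything else in the procedure could imitate or hide that change.

Doxorubicin also poisons topoisomerase II and can generate oxidants, and damaged cells would lose receptor and migrate poorly. However, 3 nM is roughly a hundredfold below the concentrations usually used to kill endothelial cells acutely. Some slowing of growth is plausible, but extensive injury within 24 hours is unlikely, particularly injury that spares VEGFR-2 mRNA and is relieved by REDD1 knockdown. Loading equal numbers of viable cells removes any growth difference from the migration assay.

The transfection reagent and 80 nM RNA can themselves stress primary cells, and REDD1 is stress-responsive, as it is to serum withdrawal. These treatments would have to induce it almost maximally to mask the drug effect. In recovered cultures, a modestly raised baseline is more likely, and the control siRNA groups share that handling. Detachment with trypsin can also clip surface VEGFR-2, but brief, matched exposure should reduce responses similarly across groups. The VEGF-A dose is a normal chemotactic stimulus, and cells lysed directly for blotting encounter neither it nor trypsin.

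The expected pattern is therefore a drug effect that knockdown largely prevents. Control siRNA without drug should give low REDD1, with baseline VEGFR-2 protein and migration. Control siRNA with doxorubicin should give increased REDD1 mRNA and protein, less VEGFR-2 protein and reduced migration. REDD1 siRNA alone should give very low REDD1, with receptor and migration at or slightly above baseline. REDD1 siRNA with doxorubicin should blunt REDD1 induction and keep receptor and migration near baseline, depending on knockdown efficiency. VEGFR-2 mRNA should be similar in all four groups.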